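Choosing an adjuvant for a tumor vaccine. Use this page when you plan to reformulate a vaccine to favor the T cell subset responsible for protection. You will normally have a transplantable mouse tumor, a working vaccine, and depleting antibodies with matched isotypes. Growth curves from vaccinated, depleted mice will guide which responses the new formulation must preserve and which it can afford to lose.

1. Include unvaccinated, tumor-challenged mice on each antibody and its isotype, treated together on the planned schedule. This checks whether the antibody slows growth without the vaccine. Anti-CD4 appears to slow MOPC315 myeloma in vaccinated BALB/c mice. How far that generalizes is uncertain, so check whatever your tumor's lineage.
2. Preserve any response whose depletion clearly removes protection. Restraint of the tumor cannot explain increased growth.
3. Do not write off a subset because tumors stay small. Lost protection and antibody restraint can cancel, and neither a nonbinding isotype nor proof of depletion would reveal that.
4. Where step 1 shows slowing, try transferring T cells from vaccinated donors into naive mice before challenge. Give one group the whole preparation and another a portion with the subset sorted out. This keeps the antibody away from the tumor. Run a small pilot first, because the transfer may not succeed.
5. Sacrifice a response on the strength of depletion data only after excluding an offsetting effect. Until then, shortlist adjuvants that retain it.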